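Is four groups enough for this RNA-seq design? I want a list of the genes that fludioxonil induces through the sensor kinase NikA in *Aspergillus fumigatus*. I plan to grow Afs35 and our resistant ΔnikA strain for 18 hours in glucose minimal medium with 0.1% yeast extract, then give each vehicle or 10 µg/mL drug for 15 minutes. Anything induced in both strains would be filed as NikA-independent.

**Best answer:** Make it eight groups by adding 0.1 and 1 µg/mL for both strains. In cultures like yours, ΔnikA still partly induces the SakA targets *catA*, *dprA* and *dprB* at 10 µg/mL, so your filter could call them independent. At the two lower concentrations, wild type induces them and the mutant doesn't. Sequencing more deeply won't help, because the extra transcripts are really there.

Before making libraries, check one of those genes by qPCR across all eight groups, with a few later time points to catch a delayed response. Compare each strain with its own vehicle control and with untreated wild type.

Why would a strain without the sensor respond at all? Nobody has settled that. Excess drug may reach another input at or above the response regulator SskA, or NikA might just make a single response faster or more sensitive. So don't discard the high-dose samples as artifacts.

Build your NikA-dependent list from genes that wild type induces, and the mutant doesn't, at 0.1 or 1 µg/mL.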